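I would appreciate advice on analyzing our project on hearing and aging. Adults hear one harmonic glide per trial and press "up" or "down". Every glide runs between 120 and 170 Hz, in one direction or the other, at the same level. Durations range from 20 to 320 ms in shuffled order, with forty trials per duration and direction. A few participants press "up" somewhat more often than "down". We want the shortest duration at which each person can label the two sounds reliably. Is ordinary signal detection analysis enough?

The thing to check in an up/down task is whether overall pitch height varies between trials. When the base frequency is roved, or steeper sweeps reach higher, listeners tend to call the high sounds "up". Their bias then changes with the stimulus, and an odd-one-out task with matched ranges is preferable. All your glides cover 120–170 Hz, so there are no higher or lower ranges to pull answers around. Keep your task and use the ordinary analysis.

1. For each person and duration, calculate H, the proportion of rises called "up", and F, the proportion of falls called "up". Add 0.5 to each count and 1 to each total to avoid infinite scores.
2. Compute d′ = z(H) − z(F), where z is the inverse normal distribution function.
3. Report c = −[z(H) + z(F)]/2, which describes the button preference you noticed.
4. Fit d′ against log duration and read off the duration at a stated criterion, such as d′ = 1.

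Bootstrap the trials for confidence intervals, and then relate the thresholds to age.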